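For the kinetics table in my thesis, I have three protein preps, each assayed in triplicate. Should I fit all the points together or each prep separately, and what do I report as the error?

Fit each prep separately, then report the mean and standard deviation of the three estimates, with n = 3. The preps are your independent replicates, while the triplicates mostly measure pipetting. Pooling everything treats those points as independent and usually makes the error too small.

For each prep, fit all the individual initial rates by nonlinear regression to get kcat and Km. Calculate kcat/Km within each prep too, then average those three ratios, which avoids propagating errors between correlated parameters. Check the residuals and that your substrate range brackets Km, ideally from about 0.2 to 5 times its value. If you can't approach saturation, report only kcat/Km from the initial slope.

Your footnote could read, "Values are mean ± SD of three independent protein preparations, each assayed in triplicate and fitted separately." Round the SD to one or two significant figures and match the mean's decimal places. To compare variants, run statistics on the per-prep values, preferably log transformed.

A global fit with shared Km and a separate Vmax per prep is useful if individual curves are poorly constrained, but label its uncertainty as fitting error.

If kcat varies between preps while Km holds steady, suspect protein concentration or active fraction. Putting the individual fits in an appendix lets your examiners see that for themselves.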